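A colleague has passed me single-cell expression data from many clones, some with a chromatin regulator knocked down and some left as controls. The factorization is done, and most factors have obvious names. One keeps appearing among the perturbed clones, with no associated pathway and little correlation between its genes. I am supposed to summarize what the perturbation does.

Before I discard that factor, I should ask whether its cells are united only by being different. I'll measure how well its highest-usage cells correlate with each other, and whether clones using it more are more scattered in expression space. Factors refitted after shuffling each gene give me the baseline. Unusually low similarity and an unusually strong link to scatter would suggest a variability axis, provided depth and treatment arm don't explain them and something independent, such as ATAC entropy, agrees. Not every nameless factor will pass. In another line, I'd look for the same behavior, possibly from other genes.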